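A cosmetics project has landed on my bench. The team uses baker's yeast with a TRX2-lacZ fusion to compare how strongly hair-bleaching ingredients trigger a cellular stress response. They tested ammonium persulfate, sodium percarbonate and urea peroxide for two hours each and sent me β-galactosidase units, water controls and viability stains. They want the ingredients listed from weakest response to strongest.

What would a low number mean here? It might mean little stress, or it might mean that the bleach ruined the reporter. I could end up calling the harshest ingredient the mildest. Viability stains and water controls cannot separate those explanations, and neither could a promoterless strain. Washing the yeast will not revive damaged enzyme.

My list therefore has to rest on mRNA. I will treat three independent cultures and measure TRX2 and lacZ by quantitative RT-PCR against ACT1, provided ACT1 stays level. After checking primer efficiency and wells without reverse transcriptase, I will compute ΔCt as target minus ACT1 and induction as 2^(ΔCt water − ΔCt ingredient).

The team will want their cheaper assay for routine work, and I know of no good validation for these ingredients. Each dose gets two hours with extract from untreated reporter yeast, with reductant added only at assay. Each also goes onto yeast expressing lacZ constitutively. I will approve a dose only if extract activity matches the water control and cellular activity tracks lacZ mRNA, both within replicate scatter.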